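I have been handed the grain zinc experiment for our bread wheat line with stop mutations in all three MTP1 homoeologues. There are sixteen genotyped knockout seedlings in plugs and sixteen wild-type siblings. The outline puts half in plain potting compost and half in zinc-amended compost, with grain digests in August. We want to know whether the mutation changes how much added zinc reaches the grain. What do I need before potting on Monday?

Normally plain compost would be my baseline, but it holds enough zinc to sterilise both anthers and carpels in these knockouts. I would probably have no mutant grain from either treatment. Even soil with half the zinc gives no selfed seed. I will wash the roots clean, move both genotypes into 1:1 sand and perlite, and give complete feed containing just 0.005 µM ZnSO₄ three times weekly. From that baseline I can pilot higher doses. The evidence covers only one cultivar, so I will check that our pollen stains black with iodine.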